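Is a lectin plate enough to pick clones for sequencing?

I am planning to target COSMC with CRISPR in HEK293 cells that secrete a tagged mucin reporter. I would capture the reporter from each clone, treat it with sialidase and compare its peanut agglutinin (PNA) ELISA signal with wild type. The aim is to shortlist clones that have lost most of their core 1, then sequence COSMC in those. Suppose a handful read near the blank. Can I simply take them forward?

Yes. You are selecting for a large drop in core 1, and PNA ELISA is adequate for that.

The assay falls short when someone reads a blank well as complete absence. On a MUC1 reporter from COSMC-knockout HEK293 cells engineered to make core 3, mass spectrometry picks up minor glycopeptides assigned as core 1 that the ELISA seems to overlook. Labs get differing results on this, so anyone claiming absence should check their own protein by searching for Hex1HexNAc1 alongside Tn and localizing it to one residue. Your shortlist makes no such claim. A clone that keeps a trace belongs on it just as much as a clone with none.

The ordinary screen goes like this:

1. Collect medium from each clone and from wild-type reporter cells grown in parallel. Include medium without reporter as a blank.
2. Capture comparable amounts of reporter. Confirm this by detecting the protein in parallel wells, so that a poor secretor does not pass for a knockout.
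3. Give all samples the same sialidase treatment, because sialic acid masks core 1 from PNA.
4. Add PNA, wash and develop, keeping the wild-type signal strong but below saturation.
5. Subtract the blank, adjust for the amount of reporter and compare each clone with wild type on the same plate.
6. Rank the clones by how much binding they have lost, and keep those that combine a large loss with good secretion.

In your records, describe them as having strongly reduced PNA binding, which is what the plate measures. The sequence will then tell you which ones carry disruptive edits. If your handful are secreting reporter, expand them and send the COSMC amplicons for sequencing.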